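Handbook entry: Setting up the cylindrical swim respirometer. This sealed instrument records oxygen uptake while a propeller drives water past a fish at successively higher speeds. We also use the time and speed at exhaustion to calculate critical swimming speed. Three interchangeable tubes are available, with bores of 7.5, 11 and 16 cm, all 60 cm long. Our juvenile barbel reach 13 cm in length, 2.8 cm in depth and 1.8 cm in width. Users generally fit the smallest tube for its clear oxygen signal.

1. Calculate blockage, the fraction of the opening filled, as body depth × width / bore². These tubes give about 9%, 4% and 2%.
2. Fit the 16 cm tube for accurate speeds. Although 9% meets the customary 10% limit, confinement can cost nearly a quarter of critical speed even with tail clearance. Solid-blocking correction returns only about a fifth of that loss.
3. If oxygen measurements require less water, use the 11 cm tube, staying below 5%. That ceiling is precautionary and rests on one species, so check size-matched barbel against the widest tube.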